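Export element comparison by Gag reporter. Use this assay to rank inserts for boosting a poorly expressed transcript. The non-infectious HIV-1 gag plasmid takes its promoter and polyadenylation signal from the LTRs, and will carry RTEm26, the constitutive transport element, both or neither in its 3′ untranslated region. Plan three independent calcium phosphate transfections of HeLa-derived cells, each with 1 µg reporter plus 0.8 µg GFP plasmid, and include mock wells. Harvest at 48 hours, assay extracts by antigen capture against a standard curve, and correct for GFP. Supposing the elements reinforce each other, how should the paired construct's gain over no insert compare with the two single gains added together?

The paired construct's gain should exceed the two single gains added together. Without Rev, gag RNA is poorly exported and expressed, leaving ample room for two cooperating elements to lift output more than additively. The LTR polyadenylation signal could influence expression, but it is identical in all four constructs, and any boost obtained with it is still a real gain from this transcript, so the ranking holds. Subtract mock background, normalise Gag to GFP, and define each gain as the increase over no insert. Compare the paired gain with the summed single gains within each transfection, diluting strong extracts onto the standard curve. Expect the pair to rank first and no insert last.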